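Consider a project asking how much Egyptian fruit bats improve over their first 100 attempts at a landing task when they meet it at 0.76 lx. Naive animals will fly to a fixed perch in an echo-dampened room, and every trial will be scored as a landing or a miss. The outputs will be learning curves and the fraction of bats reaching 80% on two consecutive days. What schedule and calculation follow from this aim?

Hold the room at 0.76 lx from the first trial. To see why, write the outcome of trial t as y(t), equal to 1 for a landing and 0 for a miss. Its expected value is a probability p(t, L, H), which depends on practice, the light level L and the bat's earlier training H.

History matters greatly. With none, bats at 0.76 lx do not attain 80% in roughly 100 trials. After reaching criterion and practicing further at 28 lx, they soon reattain it in dim light at the same perch position. That is why experiments needing proficient animals in near darkness begin with lit training.

Here, however, the quantity sought is p(t, 0.76 lx, none). Lit training would change H and so estimate a different curve. Staying below criterion is a valid answer to this question.

For each bat, estimate p in successive ten-trial blocks as the sum of y divided by 10. Also divide the number of bats meeting criterion by the number started. Run all 100 trials in dim light and report both outputs, however low.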